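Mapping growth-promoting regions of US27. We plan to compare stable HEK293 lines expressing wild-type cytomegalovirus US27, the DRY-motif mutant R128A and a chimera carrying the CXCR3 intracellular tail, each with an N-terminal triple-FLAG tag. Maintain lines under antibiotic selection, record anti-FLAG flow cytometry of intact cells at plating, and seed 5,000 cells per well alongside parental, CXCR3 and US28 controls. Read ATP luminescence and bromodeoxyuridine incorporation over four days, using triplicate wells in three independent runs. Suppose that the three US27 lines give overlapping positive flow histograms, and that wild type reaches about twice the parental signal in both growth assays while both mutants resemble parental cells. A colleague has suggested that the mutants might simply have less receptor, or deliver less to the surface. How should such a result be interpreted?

The colleague's concern is reasonable in principle, since DRY substitutions and tail swaps can impair receptor folding or trafficking. However, antibody staining of intact cells detects the extracellular N-terminal FLAG tag, so it directly measures surface receptor, using the same epitope in all three lines. Explaining a complete loss of effect would probably require a substantial shortfall or many non-expressing cells, and overlapping positive histograms show neither. Selective loss of expression within four days is unlikely in stable lines maintained under selection. Much US27 normally resides in endosomes, which this stain misses, but altered internalization by the chimera would be part of the tail's function rather than a failure of delivery.

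ATP could also rise through altered metabolism without extra growth. That would need roughly twice the ATP per cell, and would not explain the matching increase in bromodeoxyuridine incorporation.

The result therefore supports the conclusion that US27 promotes HEK293 proliferation, and that this requires both an intact DRY motif and features of its own tail that the CXCR3 tail cannot supply. Reduced surface expression does not plausibly explain the mutants' phenotype. The experiment does not identify the downstream pathway or show that either region is sufficient.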